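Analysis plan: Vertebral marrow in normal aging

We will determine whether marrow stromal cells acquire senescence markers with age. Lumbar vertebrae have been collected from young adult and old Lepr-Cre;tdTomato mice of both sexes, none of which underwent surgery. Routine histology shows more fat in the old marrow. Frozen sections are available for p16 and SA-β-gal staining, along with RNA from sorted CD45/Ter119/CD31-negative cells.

The primary outcome will be the marker-positive rate within identified stroma. Adipocytes descended from Lepr-expressing cells retain tdTomato, so a pooled reporter count could rise simply because old marrow holds more fat. Adipocytes can carry most of the signal after repeated injury, but that evidence is narrow and may not extend to aging. We will therefore measure the distribution directly.

1. We will stain each marker together with perilipin and LepR antibodies, using adjacent sections if channels run short.
2. We will trace every positive nucleus through a z-stack. An adipocyte's nucleus is pressed into a thin rim and can appear to belong to its stromal neighbor in a single plane.
3. We will classify tdTomato-positive cells as perilipin-positive adipocytes, perilipin-negative LepR-positive stroma, or other cells.
4. For each animal, class and marker, we will count all cells (N) and positive cells (P) per square millimeter of marrow.
5. We will calculate the share, P/ΣP, to locate the signal, and the rate, P/N, to measure its frequency within each class.
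6. We will compare N and rate between ages, separately by sex because females may accumulate more fat. Additional adipocytes at a steady rate will be interpreted as a change in composition. A higher stromal rate will be the minimum requirement for proposing stromal senescence.
7. If aged p16-creER reporter mice are available, we will give that separate cohort tamoxifen two days before harvest and check the assignment with perilipin and LepR staining.

Cdkn2a and Cdkn1a qPCR will be descriptive only, because the sorted fraction mixes cell types and lacks most mature adipocytes. Until classification is complete, any increase will be attributed to the Lepr lineage as a whole. Staining cannot establish functional senescence, and marker-negative stroma may still be impaired, so colony formation and osteogenesis will be tested independently.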